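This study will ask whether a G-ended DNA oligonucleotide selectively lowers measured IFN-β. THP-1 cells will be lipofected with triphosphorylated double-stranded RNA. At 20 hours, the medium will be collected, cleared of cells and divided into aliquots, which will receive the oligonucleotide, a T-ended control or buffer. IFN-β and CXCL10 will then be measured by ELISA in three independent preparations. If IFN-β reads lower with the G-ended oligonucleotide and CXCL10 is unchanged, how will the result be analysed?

The natural first analysis is to compare each cytokine with its matched buffer aliquot and use CXCL10 to see whether the effect extends to a second analyte. That analysis is appropriate here.

Such a comparison misleads when a G-ended oligonucleotide is lipofected into monocytic cells along with stimulatory RNA. CXCL10 can then stay normal while translation and viability fall, so those experiments need their own checks. In this design, the oligonucleotide meets only cell-free medium. Both cytokines have already been secreted, and every aliquot comes from the same culture, so differences in cell health or translation cannot explain a difference between aliquots.

We will convert absorbances to concentrations using standard curves, divide each treated value by its buffer value, and report the ratios for all three preparations. No viability or translation assay is required for this comparison. If only the G-ended oligonucleotide consistently lowers IFN-β, with CXCL10 steady, we will conclude that it reduces IFN-β detection or recovery in the medium while sparing the CXCL10 measurement.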